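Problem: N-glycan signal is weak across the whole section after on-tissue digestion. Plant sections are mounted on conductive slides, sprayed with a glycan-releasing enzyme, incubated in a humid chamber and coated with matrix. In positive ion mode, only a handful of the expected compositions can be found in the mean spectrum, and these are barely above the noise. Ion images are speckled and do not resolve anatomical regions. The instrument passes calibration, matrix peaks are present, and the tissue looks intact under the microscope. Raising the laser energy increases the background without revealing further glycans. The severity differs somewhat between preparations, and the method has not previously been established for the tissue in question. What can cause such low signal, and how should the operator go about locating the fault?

The likeliest fault is poor glycan release, and the enzyme is the first thing to check. The main causes, in order, are these:

1. The enzyme may be unsuitable. PNGase F cannot release glycans with core α1,3-fucose, which are common in plants, so finding only oligomannose compositions is a strong clue. Use PNGase H+ or a related enzyme at its recommended acidic pH.
2. The proteins may be inaccessible or washed away. Default to formalin-fixed, paraffin-embedded tissue, since fresh-frozen plant sections can give little or no signal. This varies between labs and tissues, so compare both on yours. Dewax thoroughly and try antigen retrieval in citraconic buffer at pH 3 and about 95 °C for 20 to 30 minutes. For PNGase H+, then dry without the usual water exchange to keep the section acidic.
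3. Digestion may be too dry, which would explain the variability. Prewarm and seal the chamber at 37 °C, avoid drips, and compare two hours with overnight.
4. Salts, sugars and phenolics may suppress ionisation or inhibit the enzyme. Add ethanol and water washes before retrieval.

To locate the fault, spot denatured horseradish peroxidase and RNase B on and beside the tissue before digestion, and a free glycan standard in both places afterwards. Release from RNase B alone indicates enzyme specificity, while failure of both indicates inactive enzyme or poor incubation. Release only off tissue suggests inhibition, or suppression if the free standard also drops. A weak free standard everywhere implicates matrix or acquisition settings.

If every control works, optimise fixation, then retrieval on serial sections, and confirm glycan abundance in an extract by LC-MS.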